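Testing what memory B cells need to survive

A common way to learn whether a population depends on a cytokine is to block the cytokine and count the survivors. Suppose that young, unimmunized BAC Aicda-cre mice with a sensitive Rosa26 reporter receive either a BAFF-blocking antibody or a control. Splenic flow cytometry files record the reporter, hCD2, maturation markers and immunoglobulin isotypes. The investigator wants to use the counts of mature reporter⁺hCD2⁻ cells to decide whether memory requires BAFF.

The answer depends on what those cells are. Cre can act while B cells are still developing, and the marked cells then mature, shed CD93 and remain naive. They may outnumber marked memory cells. Because naive cells need BAFF, their disappearance could be mistaken for a loss of memory.

Begin with the control animals, since treatment itself disturbs transitional cells. Calculate b/f, where b is the reporter-positive proportion of T2 cells and f is that of mature non-germinal-center cells. Given constant labeling and equal survival, this approximates the portion of mature labeling due to development. Values close to one leave little to attribute to memory. Experience differs among laboratories, so determine the ratio for the strain and age in use.

Next, compare absolute numbers of labeled CD38⁺GL7⁻hCD2⁻ mature cells that are also IgM⁻IgD⁻, preferably with IgG or IgA staining. Count IgM⁺ cells separately, and only if they lie outside the marginal zone gate and express CD73, CD80 or PD-L2. Some real memory is omitted, so restrict the conclusion about BAFF to these subsets.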